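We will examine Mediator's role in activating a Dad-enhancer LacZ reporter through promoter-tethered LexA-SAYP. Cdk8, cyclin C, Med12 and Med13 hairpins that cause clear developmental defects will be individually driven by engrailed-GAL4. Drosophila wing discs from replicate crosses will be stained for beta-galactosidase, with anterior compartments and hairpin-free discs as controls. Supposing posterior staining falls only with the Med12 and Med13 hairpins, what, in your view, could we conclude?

Compartment-specific RNAi works best on targets that are depleted as the tissue grows, and reading a negative result relies on that depletion being enough to impair function. So I would first ask whether the Cdk8 and cyclin C hairpins are simply too weak. Your material is reassuring here: both cause clear developmental defects, and engrailed-GAL4 acts throughout disc growth, allowing existing protein to be diluted. Cdk8 also needs cyclin C, so you have two independent attacks on the same kinase. Both would have to disrupt development while leaving enough activity for normal reporter expression. That is possible, but it is the less likely reading, especially since Med12 and Med13 are known to have functions in flies that Cdk8 and cyclin C do not share.

The comparison also relies on the posterior cells remaining present and able to express the reporter system. Med12 and Med13 are not required for transcription generally, and disc cells can survive without them, so wholesale failure is an unlikely explanation for lost staining in an intact compartment. Nothing you describe suggests that LexA-SAYP production is especially dependent on them, and an anti-LexA stain would readily confirm that it persists. Matching effects from two partner subunits also argue against an off-target explanation.

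I would conclude that Med12 and Med13 are required for full Dad-driven activation of this SAYP-dependent reporter, while Cdk8 and cyclin C appear dispensable at levels of depletion that disturb development. That supports a role for the Med12–Med13 pair that is independent of the module's kinase activity. It establishes a functional requirement, leaving open whether they bind SAYP directly and whether they act at the enhancer, at the promoter or in the contact between them.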